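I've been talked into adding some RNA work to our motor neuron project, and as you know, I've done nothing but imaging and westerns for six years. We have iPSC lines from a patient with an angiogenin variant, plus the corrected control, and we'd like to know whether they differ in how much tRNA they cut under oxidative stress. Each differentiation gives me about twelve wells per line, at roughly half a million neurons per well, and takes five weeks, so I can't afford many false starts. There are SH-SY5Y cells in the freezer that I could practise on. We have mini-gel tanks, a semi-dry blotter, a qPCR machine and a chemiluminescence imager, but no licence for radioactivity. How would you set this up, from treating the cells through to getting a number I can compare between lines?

I'd use a chemiluminescent northern, which shows halves and full-length tRNA together. Practise on SH-SY5Y first, at neuron-sized inputs.

- Pilot 25 to 100 µM menadione against 500 µM arsenite for one or two hours. I'd favour menadione, as arsenite cleavage can be weaker and independent of oxidation. This varies between labs, so check that neutralised 5 mM N-acetylcysteine and a non-thiol antioxidant each suppress the halves.
- Confirm cleavage and survival in spare neurons, then treat both lines with vehicle or your chosen stressor, pooling two wells per sample.
- Extract with TRIzol and GlycoBlue, keeping everything RNase-free.
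- Run 1 to 2 µg on a 15% TBE-urea gel, transfer semi-dry to neutral nylon and crosslink with EDC.
- Hybridise overnight with a biotinylated 5′ Gly-GCC probe and detect with streptavidin-HRP.
- Calculate halves divided by halves plus full-length from unsaturated images, comparing stress-induced increases across at least three differentiations.

Run both lines on one blot, with stressed SH-SY5Y RNA as a reference. If halves are faint, pool more wells or switch to half-specific, adapter-ligation RT-qPCR after T4 PNK treatment.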